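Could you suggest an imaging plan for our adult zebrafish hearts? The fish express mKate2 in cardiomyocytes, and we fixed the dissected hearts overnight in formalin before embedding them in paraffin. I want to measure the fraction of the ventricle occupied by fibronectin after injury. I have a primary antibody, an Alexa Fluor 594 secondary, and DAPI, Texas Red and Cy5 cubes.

Plan on an Alexa Fluor 647 secondary. mKate2 can stay fluorescent in dewaxed formalin-fixed sections without retrieval or antibody detection, so your Texas Red image could count muscle as fibronectin and greatly exaggerate its coverage.

Survival in fish heart is plausible but needs checking. Mount injured transgenic and non-transgenic sections with only DAPI, and compare them at equal exposure through both the Texas Red and Cy5 cubes. Extra fluorescence in transgenic muscle means the reporter persists. Measure fibronectin through Cy5 once that transgenic control shows almost nothing above your threshold there.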